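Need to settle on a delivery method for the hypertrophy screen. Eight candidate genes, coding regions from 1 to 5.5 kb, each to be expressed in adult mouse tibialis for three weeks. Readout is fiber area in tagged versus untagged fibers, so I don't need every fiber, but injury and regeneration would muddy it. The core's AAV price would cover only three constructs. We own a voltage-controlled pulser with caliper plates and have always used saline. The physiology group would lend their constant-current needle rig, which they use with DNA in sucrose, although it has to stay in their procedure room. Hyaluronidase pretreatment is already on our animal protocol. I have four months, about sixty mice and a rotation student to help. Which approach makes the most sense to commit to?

I'd commit to your own caliper plates, with plasmid in saline after hyaluronidase. This is well established for fiber size studies, transfects plenty of fibers at modest fields and avoids electrode tracks. AAV is over budget, and your largest genes exceed its roughly 4.7 kb capacity even before adding a promoter.

Inject about 12 U of hyaluronidase in 30 µL into the tibialis, then two hours later give 20 to 30 µg of endotoxin-free plasmid in 30 µL of saline. Shave the leg, apply conductive gel and deliver eight 20 ms pulses at 1 Hz. Measure the plate gap for each leg, since 125 V/cm across 4 mm means setting 50 V.

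Spend six mice comparing 100, 125 and 175 V/cm while you finish cloning, and choose the lowest field that gives a couple of hundred tagged fibers with few central nuclei. Include your largest construct, as it will probably transfect least well. Then use five mice per gene, with tag-only vector in the opposite leg. That leaves about fourteen for repeats and a positive control such as constitutively active Akt. Allow a month for the pilot, two for staggered cohorts and one for analysis.

Use one backbone with the reporter on the same plasmid, and fix before freezing if it is soluble GFP, which leaks from unfixed sections. Outline fibers with laminin, exclude those with central nuclei and have the student measure blind. Compare the tagged to untagged area ratio against the control leg, because uptake can depend on fiber size, and treat the mouse as your replicate.

I'd borrow the needle rig only if the plates transfect too few fibers at a tolerable field. Save the AAV money for confirming the best hits that fit, free of electroporation injury.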